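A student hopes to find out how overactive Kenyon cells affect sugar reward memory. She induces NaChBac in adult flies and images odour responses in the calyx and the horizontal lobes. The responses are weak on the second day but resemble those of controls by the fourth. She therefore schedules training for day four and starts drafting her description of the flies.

**Has firing recovered?**

It may still be nearly abolished. After days of NaChBac expression, dendritic and axonal calcium can return to normal without spikes returning.

**What should she measure before training?**

She should patch somata on day four and plot fast spikes against injected current, excluding slow plateaus. Only more spikes than in identically induced, channel-free controls would justify calling the cells hyperexcitable.

**What if she cannot patch?**

She should image cell bodies and average odour-evoked ΔF/F across all of them, including non-responders. A reduced average points to suppression, however normal the lobes look.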